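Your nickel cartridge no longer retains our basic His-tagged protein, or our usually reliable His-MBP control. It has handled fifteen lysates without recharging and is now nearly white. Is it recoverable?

Yes, very probably. The white colour and failed control indicate that the nickel has been stripped, and cartridges sold as rechargeable usually recover well. After fifteen lysates, clean it before recharging.

Working at about one column volume (CV) per minute or slower, remove the remaining metal with 5 to 10 CV of 50 mM EDTA in 20 mM sodium phosphate, 500 mM NaCl, pH 7.4. Rinse with 10 CV of water, then clean with 0.5 M NaOH for 30 minutes, after checking that your cartridge's instructions allow it. Wash with binding buffer until the effluent is back to the buffer's pH, then with 10 CV of water, because leftover alkali or phosphate precipitates nickel.

Load 1 to 2 CV of 100 mM nickel sulfate or chloride, and wash with 5 CV each of water, elution buffer and binding buffer. The elution buffer removes loosely held metal before it can reach your protein. The bed should now be evenly blue-green. Collect the nickel washes as hazardous waste.

Gradual loss over fifteen lysates is plausible, but if the colour disappeared suddenly, look for EDTA or EGTA, particularly in protease inhibitor tablets. Insect and mammalian culture media can also strip nickel, so exchange the buffer before loading those. DTT more often turns the resin brown, and 0.5 mM TCEP is a safer choice.

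Before risking your sample, run the His-MBP control in fresh buffer at pH 7.5 to 8, with 300 to 500 mM NaCl and 10 to 20 mM imidazole. If it binds, carry on and recharge about every five lysates. If the cartridge is blue but the control still flows through, check the pH after adding imidazole and test the same buffer with a little fresh resin. Replace the cartridge if fresh resin works, or if it won't regain its colour or stays clogged. Keep any flow-through from the failed runs cold, since you can probably recover your protein from it.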